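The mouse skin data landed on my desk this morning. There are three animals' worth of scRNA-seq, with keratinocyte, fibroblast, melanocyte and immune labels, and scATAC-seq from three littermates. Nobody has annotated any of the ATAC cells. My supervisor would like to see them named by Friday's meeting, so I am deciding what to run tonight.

RNA cells can separate neatly by type in a shared embedding while ATAC cells align poorly with them. Training an added classifier on my RNA labels could therefore look like progress, yet it rarely improves transfer and tends to make GLUE worse, shared types included. Tonight I will run GLUE unsupervised, then label each ATAC cell by majority among its 30 nearest RNA cells. Skin could be an exception, but I would need independently annotated ATAC cells from held-out mice showing a gain beyond seed noise. I have none, so I am keeping the default.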